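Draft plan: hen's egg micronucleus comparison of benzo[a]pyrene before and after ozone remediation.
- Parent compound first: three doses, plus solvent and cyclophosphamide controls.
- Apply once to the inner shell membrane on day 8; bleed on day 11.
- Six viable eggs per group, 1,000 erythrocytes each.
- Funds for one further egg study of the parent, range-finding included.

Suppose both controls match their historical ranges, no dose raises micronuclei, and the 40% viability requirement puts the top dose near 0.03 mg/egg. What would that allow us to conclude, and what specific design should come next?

A ceiling of 0.03 mg in a roughly 60 g egg is only about 0.5 mg/kg. Controls within their historical ranges would argue against failed scoring, and 6,000 cells per group should reveal a substantial response. Yet benzo[a]pyrene is an established genotoxicant, so I could conclude only that this schedule detected nothing at tolerated doses. A negative after ozonation would then say nothing about successful remediation.

Cyclophosphamide does show metabolic activation, but it relies on different enzymes from the CYP1 enzymes and epoxide hydrolase that activate benzo[a]pyrene. It cannot establish that enough reactive metabolite reached the dividing blood cells. Poor solubility could restrict delivery, although dose-related deaths with healthy solvent controls would suggest that compound is getting in. Scoring more cells would do little for inadequate exposure, and raising the day 8 dose would breach the viability requirement.

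But that ceiling belongs to an embryo dosed on day 8. The embryo is growing quickly, and its liver and membrane circulation are developing, so even a day later it may tolerate considerably more and metabolize it differently. Dosing on day 9 still leaves 48 hours for activation, division and the appearance of micronucleated cells. Day 10 leaves less time, while splitting doses from day 8 retains exposure at the possibly vulnerable age. With one study left, day 9 seems the best bet, though greater tolerance remains to be shown.

I would spend the remaining funds on a single application on day 9, with bleeding still on day 11. Begin with a small range-finder at about 0.03, 0.1, 0.3 and 1 mg per egg, as solubility permits, stepping down if none is tolerated. Take the highest dose meeting 40% viability and two lower doses into the main experiment, with both controls dosed on day 9 and enough eggs to leave six viable per group. If micronuclei rise with dose beyond the solvent range, adopt that schedule for the ozone comparison. If they stay flat, move the comparison to an assay that detects the parent compound.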